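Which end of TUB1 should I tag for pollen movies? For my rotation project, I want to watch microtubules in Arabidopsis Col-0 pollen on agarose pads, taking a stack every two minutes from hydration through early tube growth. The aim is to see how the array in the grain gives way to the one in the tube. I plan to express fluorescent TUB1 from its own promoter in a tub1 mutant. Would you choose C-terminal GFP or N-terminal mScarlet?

**Best answer:** I would build LAT52::mCherry-MBD, which puts the tag on the N-terminus of the MAP4 microtubule-binding domain. It shows the meshwork in hydrated Col-0 grains as well as the bundles in tubes.

Tagged TUB1, TUA1, TUB4 and TUB9 look mostly hazy or faint in cultured grains, although immunostaining shows filaments there. Switching ends doesn't solve this, and neither does using the native promoter in the mutant. The explanation remains open. EB1 is no shortcut either: as LAT52-driven mCherry fusions, EB1a and EB1b stay cytoplasmic, while EB1c goes to the vegetative nucleus.

Labs don't all get the same results, so examine two or three of your own lines after 10 to 30 minutes of hydration and 2 hours of tube growth. Accept filaments that vanish after 15 minutes in 1.5 μM oryzalin but survive the DMSO control.

A homozygote of moderate brightness will do the job. Compare its growth, fertility and immunostaining with the wild type, then make your movies with that MBD line.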